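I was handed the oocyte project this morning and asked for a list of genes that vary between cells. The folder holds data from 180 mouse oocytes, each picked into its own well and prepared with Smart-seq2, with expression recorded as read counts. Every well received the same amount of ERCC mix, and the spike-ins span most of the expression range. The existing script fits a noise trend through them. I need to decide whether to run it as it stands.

Keep the fitted spike-in trend. I would replace it for droplet UMI counts, where ERCCs can overstate noise and endogenous genes are nearly Poisson given each droplet's total. Even there, reports conflict, and I would check an RNA-only control. But these are plate-based reads without UMIs. Amplification adds real technical variance, which a Poisson baseline would mistake for biology. I will normalise, fit the ERCCs' squared coefficient of variation as a/mean + b, inspect the residuals, and select genes significantly above that curve.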